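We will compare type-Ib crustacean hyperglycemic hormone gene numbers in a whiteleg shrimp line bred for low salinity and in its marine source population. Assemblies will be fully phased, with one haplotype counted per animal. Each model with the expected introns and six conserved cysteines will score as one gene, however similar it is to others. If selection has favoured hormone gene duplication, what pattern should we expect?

Review: Counting a single phased haplotype answers the familiar concern about mistaking alleles for extra genes. A less obvious weakness is that the score ignores where each copy sits. A tally of genes also tallies any repeated structure that encloses one, so two genomes differing only in that structure will seem to differ in their gene families.

Your hypothesis predicts more near-identical copies in the selected line. Unfortunately, so does a heavier load of the endogenous nimavirus that carries a type-Ib gene. It can apparently more than double the family's size, although the evidence is thin and its abundance in your stocks is unknown. More virus in the selected line would mimic adaptation, and more in the marine animals could hide a real gain.

The proposal must allow that an apparent expansion is one viral gene present many times, with its introns and cysteines in place. Map the roughly 280 kb element onto every counted haplotype. Estimate its copies from nonoverlapping matched length divided by element length, and cross-check against half the number of virus-host junctions, remembering to search telomeric repeats. Set this beside the number of near-identical hormone genes, and establish which fall within the element. Compare the populations only after those have been removed from the host totals.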